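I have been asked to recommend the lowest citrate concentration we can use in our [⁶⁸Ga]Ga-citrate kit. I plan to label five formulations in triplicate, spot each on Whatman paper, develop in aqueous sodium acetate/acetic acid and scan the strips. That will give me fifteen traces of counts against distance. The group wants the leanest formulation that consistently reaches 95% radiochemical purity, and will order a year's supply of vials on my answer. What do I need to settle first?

Before comparing formulations, I need to run plain generator eluate on its own strip. On this paper in aqueous acetate, free ⁶⁸Ga can divide into a peak near the origin and another near the front, alongside the citrate complex. I would count that second peak as successful labelling and might recommend too little citrate. Triplicates would only repeat the error. Labs differ in whether they see this, so the answer has to come from our bench.

First, I'll spot eluate and product on separate strips, with exactly the paper, buffer and spotting technique intended for the series. I'll mark the product region and look for eluate activity inside it. If there is none, paper will do.

Second, if there is any, I'll move the whole series to iTLC-SG, developed in 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water. That separates free gallium, near Rf 0.1, cleanly from product, near 0.9. I'll repeat both controls on it before spotting any kit samples.

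Third, I'll divide each trace between the control peaks, at about Rf 0.5 on iTLC-SG, and calculate purity (%) = 100 × product counts / total strip counts.

Fourth, I'll look for colloid with another iTLC-SG strip in acid-citrate-dextrose solution A. Free gallium and product both go to the front there, so counts left at the origin suggest colloid, although this strip hasn't been shown to catch all of it.

The order will then rest on paper figures only if the eluate leaves the product region empty, and on iTLC-SG figures otherwise. I'll recommend the lowest concentration at which all three preparations reach 95% with no sign of colloid.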